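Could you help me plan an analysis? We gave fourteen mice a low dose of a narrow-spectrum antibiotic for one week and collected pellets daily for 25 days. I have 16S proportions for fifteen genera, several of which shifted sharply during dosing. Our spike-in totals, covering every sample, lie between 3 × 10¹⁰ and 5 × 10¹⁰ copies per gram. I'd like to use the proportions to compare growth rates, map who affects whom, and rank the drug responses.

You can estimate all three with a conventional log-ratio Lotka-Volterra model. Antibiotic experiments cause difficulty when the total population crashes and rebounds, pushing the variance of mean-scaled load toward 1 or beyond. Growth rates are then the first estimates to part company with an absolute fit. Your spike-in range caps that variance below 0.07, so you have no such reason to set them aside.

Here is how I would run it.

1. Divide the totals by their grand mean and record the exact variance in your methods.
2. Handle zeros by adding 0.001 to every proportion and dividing by 1.015, which accounts for your fifteen genera.
3. Calculate Δlog p/Δt for each genus that never disappears, and take the least variable as reference D.
4. Fit Δlog(pᵢ/p_D)/Δt = gᵢ + ΣⱼAᵢⱼpⱼ + Bᵢu, using proportions from the start of each interval and setting u to 1 on dosing days and 0 otherwise. Here g, A and B are growth, interactions and drug response, all relative to D.
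5. Apply a different ridge penalty to each of the three, selected by leaving out one mouse at a time.
6. For the drug ranking, subtract the B of whichever genus held steadiest that week.
7. Make sure predictions for omitted mice improve on simply carrying their composition forward.

The variance guideline rests on few datasets, but you can easily confirm it. Multiply smoothed proportions by scaled totals, ridge-regress daily log-abundance changes on those abundances and u, and subtract D's parameters. Then correlate g, A and B separately with your main fit. I would expect each to agree reasonably.

The usual reporting cautions apply. Small relative effects may differ in sign from the absolute ones, the model cannot show true elimination or colonization, and a fitted interaction needs experimental support before you call it a mechanism.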